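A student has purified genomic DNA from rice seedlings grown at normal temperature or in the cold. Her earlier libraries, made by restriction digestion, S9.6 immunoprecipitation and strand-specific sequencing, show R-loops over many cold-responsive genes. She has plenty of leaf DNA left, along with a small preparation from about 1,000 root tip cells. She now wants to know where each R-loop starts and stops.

**1. Which enzyme should she use to fragment the DNA, and why?**

She should use mung bean nuclease. It removes the displaced strand and cuts where hybrid meets duplex, while leaving the hybrid largely intact for capture. Restriction enzymes recognize sequence, so her existing edges mostly mark restriction sites.

S1 nuclease looks attractive because it cuts opposite nicks, but it can shift boundaries and give less faithful strand-specific maps. She should not count on a brief digest to fix this. Damage to the hybrid is a possible but unproven cause, and other S1 conditions might work.

**2. How should she prepare the libraries?**

She should digest the leaf DNA with 5 U of mung bean nuclease in 100 µl overnight at 37 °C, purify it with phenol-chloroform, and sonicate to about 250 bp. She then immunoprecipitates with S9.6 and sequences a single-stranded DNA library. Because sonication creates random ends, she calls boundaries where read starts pile up.

For the root tips, she digests for two hours, attaches the first adapter before immunoprecipitation, and extends on the beads. At that input, she should expect to miss roughly a third of the peaks.

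**3. How can she tell whether the edges are trustworthy?**

RNase H pretreatment should erase the signal. Compared with a parallel restriction library, peaks should share loci and strands, usually be shorter, and end within 5 bp of restriction sites far less often.

Evidence for near-single-nucleotide accuracy is thin, so she should build a synthetic half R-loop with a known junction. After digesting 10 ng with 20 U for ten minutes at 37 °C, she immunoprecipitates and sequences it, looking for read starts at that junction.

The genomic dose applies to TaKaRa enzyme and Arabidopsis DNA. With another supplier or DNA load, she should titrate around 5 U for sharp edges without lost peaks. Her coordinates will still be averages across cells.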